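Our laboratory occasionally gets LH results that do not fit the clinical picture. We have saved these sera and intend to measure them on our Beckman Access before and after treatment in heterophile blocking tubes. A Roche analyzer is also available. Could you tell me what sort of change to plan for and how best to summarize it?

Plan for an erratic upward tail. Although blocking is meant to remove false signal, on Access it can add some. Expect little movement in most specimens, with a sizable minority climbing between twofold and about fortyfold.

Measure both aliquots on both instruments, including several interference-free controls. Plot treated/untreated ratios logarithmically, and give their median, range, and the fractions doubled or halved, since the median alone conceals the jumps. A rise with steady Roche values points to the tube and must never be released as corrected LH. The evidence is sparse, so establish your own product's rate.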